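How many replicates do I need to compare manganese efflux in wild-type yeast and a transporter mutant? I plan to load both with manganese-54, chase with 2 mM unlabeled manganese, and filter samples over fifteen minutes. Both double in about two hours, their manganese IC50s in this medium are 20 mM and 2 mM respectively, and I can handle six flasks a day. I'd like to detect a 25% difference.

Growth diluting the label is the usual concern, but little growth fits into fifteen minutes of a two-hour cycle.

What I'd examine is that your measurement requires bathing live cells in something they respond to. A treatment given to every sample can shift the process under study, and replication only makes the shifted value more precise. In mice with degenerating retinas, urethane anaesthesia slows a spontaneous retinal rhythm, for unknown reasons, while making its spectral peak look cleaner.

Your chase is such a treatment, and it reaches the mutant's IC50. In export-deficient bacteria, a zinc chase that strong can cut tracer efflux by roughly 40%, probably because incoming metal inhibits the cells or dilutes the internal label. For manganese in yeast this is only a suspicion, but it could exaggerate the mutant's defect by more than the difference you seek.

Treat the chase as a dose, and settle it before counting replicates. Pilot both strains at 0.2 and 2 mM, keeping a large excess over tracer and including unchased controls. Measure total cellular manganese by ICP-MS before and after, because counts cannot reveal unlabeled metal. If label loss slows while total manganese soars, reject that dose, and try one below 0.2 mM too. Then calculate your sample size from the variation between independent cultures at a dose that overloads neither strain.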